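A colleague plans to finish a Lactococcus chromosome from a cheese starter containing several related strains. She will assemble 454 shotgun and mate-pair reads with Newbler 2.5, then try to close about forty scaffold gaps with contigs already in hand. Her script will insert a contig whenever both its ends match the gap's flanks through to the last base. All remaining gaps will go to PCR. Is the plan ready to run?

The acceptance rule needs changing, because it will discard correct bridges. A collapsed repeat contig often belongs at several loci while its tip matches just one. This is known from Newbler 2.5 assembly of mixed Dehalobacter strains, and she should plan for it in her starter too.

She should run BLASTN with the 1,000 bases on each side of a gap against all contigs, keeping local overlaps above 95% identity with E-values below 1e-10, even when the tip diverges. After inspecting the hits, she can search onward from them until the sides meet, reusing repeats as needed.

Each divergent tip then gets its own search. If it matches the flank of another repeat copy and reads anchored at this gap do not support it, she should cut it off and keep the unique flank. Otherwise both paths stay until long-insert pairs or PCR decide.

Each overlap must enter the consensus only once, and each fill should agree with pairs across both junctions and the mate-pair gap estimate. She should revise the script on these lines before ordering any primers.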